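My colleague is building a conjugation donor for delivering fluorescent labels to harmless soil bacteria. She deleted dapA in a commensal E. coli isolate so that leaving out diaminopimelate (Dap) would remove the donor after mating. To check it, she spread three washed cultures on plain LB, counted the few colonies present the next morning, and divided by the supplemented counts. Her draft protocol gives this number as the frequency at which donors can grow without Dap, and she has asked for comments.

**Review:** The number describes overnight colony formation on LB and may understate donor escape. Dap cross-links the cell wall. A mutant that only partly compensates for its absence may burst on LB yet grow in gentler surroundings. More LB replicates would repeat the same loss.

The main revision is to count the same cultures on osmotically protective agar as well.

1. Make up brain-heart infusion at 75 g/L with agar at 20 g/L. In another bottle, make up sucrose at 200 g/L with magnesium sulfate at 10 mM. Autoclave them apart and mix in equal parts.
2. Prepare this agar and LB both without Dap, for selection, and with 50 µg/mL Dap, for viable counts.
3. Wash independent cultures and share each among the plates, running the parent alongside. Continue incubation at 37°C until the totals hold steady, as a morning reading misses slow growers.
4. Check each colony by streaking onto a fresh plate of the same Dap-free agar. Using LB for all the checks could discard the very cells being sought.
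5. Express confirmed colonies per viable cell plated for each agar. Blank plates support only a 95% upper limit of three over the number plated, so scale the plating to the carryover she can tolerate.
6. List both estimates, and any ratios between donors, with confidence intervals. Put the larger frequency in the protocol.

She should not borrow a value from a K-12 donor, because Dap escape can differ between backgrounds by orders of magnitude. Nor should she apply the roughly tenfold gap expected for D-alanine escape, which rests on few strains and may partly reflect nutrients. Her own paired plates will show whether this donor has a gap. Any later deletion calls for repeating them, and donor persistence in soil needs its own test.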